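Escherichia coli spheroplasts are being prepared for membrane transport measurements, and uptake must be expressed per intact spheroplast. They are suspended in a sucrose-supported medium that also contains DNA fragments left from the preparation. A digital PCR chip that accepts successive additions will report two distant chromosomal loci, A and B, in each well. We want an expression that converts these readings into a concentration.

Load the spheroplasts alone in their supporting medium, partly filling the wells at about 0.1 per well. Then add concentrated PCR mix to reach 1x, and seal with oil. Premixing, however brisk, risks bursting them while their DNA can still disperse. The derivation requires each spheroplast to deliver both loci to one well.

Let s be mean spheroplasts per well, and let a and b be the means for free fragments carrying each locus. With independent Poisson loading, the fraction lacking A is qA = exp(−s − a). Likewise, qB = exp(−s − b), and the fraction lacking both is q0 = exp(−s − a − b). Therefore, s = ln[q0/(qA × qB)]. Multiply s by the number of wells and the dilution factor, and divide by the suspension volume they received.

Rupture before confinement shifts material from s into a and b, which this algebra cannot undo. Long fragments and unconverted cells can also contribute to s. The approach is borrowed from gonococci, so compare it with microscope counts and check that your medium permits amplification.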